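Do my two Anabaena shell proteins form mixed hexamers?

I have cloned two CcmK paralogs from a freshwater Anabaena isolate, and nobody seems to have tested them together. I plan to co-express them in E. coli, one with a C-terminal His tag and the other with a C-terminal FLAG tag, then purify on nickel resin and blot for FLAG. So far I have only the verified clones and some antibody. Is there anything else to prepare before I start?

Best answer: Prepare three more constructs, so that you cover all four combinations of tag positions. CcmK proteins generally tolerate C-terminal tags better, but that arrangement can make a real association look marginal.

Synechocystis shows the problem. Two C-terminal tags work for its CcmK1 and CcmK2. Its CcmK4, however, appears to be proteolysed when tagged there, and same-end tagging weakens the signal with CcmK3. That pair needs His on the N-terminus of CcmK4 and FLAG on the C-terminus of CcmK3. The evidence is qualitative and the mechanism is unknown, so your proteins need their own screen.

1. Express each paralog alone with a short tag at either end, and look for insolubility and extra bands. Keep an insoluble protein in the screen, since its partner may rescue it.
2. Build the bait/partner combinations N/N, N/C, C/N and C/C, giving each gene its own T7 promoter and terminator.
3. Add a positive control that co-expresses His-tagged and FLAG-tagged copies of the bait. It shows how much signal efficient mixing gives.
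4. Grow everything in parallel at 37°C, and induce with 0.2 mM IPTG for three to four hours.
5. Purify the bait from each cleared lysate, and run matched volumes of eluate on a stained gel and a FLAG blot.
6. Read the stained gel first. An aggregation-prone partner can abolish recovery of a soluble bait, and an eluate without bait tells you nothing about compatibility.
7. Keep the arrangement with intact, abundant bait and the strongest partner band. Use it as the parent for any later mutants.

Monomers of similar mass may not resolve into a doublet. To confirm that both occupy one hexamer, isolate that species by native mass spectrometry and dissociate it into monomers. Even then, you will not have shown that mixed hexamers enter Anabaena's own shells.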